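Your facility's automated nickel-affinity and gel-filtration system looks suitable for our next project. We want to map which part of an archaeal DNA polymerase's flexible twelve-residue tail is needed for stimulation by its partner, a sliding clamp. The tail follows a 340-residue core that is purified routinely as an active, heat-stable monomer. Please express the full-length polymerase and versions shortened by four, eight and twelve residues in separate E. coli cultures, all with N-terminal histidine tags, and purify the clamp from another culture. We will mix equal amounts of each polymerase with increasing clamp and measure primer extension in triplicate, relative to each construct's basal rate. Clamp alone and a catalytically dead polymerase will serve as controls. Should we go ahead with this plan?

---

Removing up to twelve flexible residues from a stable 340-residue core is unlikely to disturb its fold. Nickel affinity and gel filtration work best with soluble, well-behaved proteins carrying an accessible tag, and the shortest construct is the very core that already purifies as an active monomer. The tags sit at the opposite end of the chain from the deletions and are common to all four versions. The constructs differ by only about 1.3 kilodaltons at most, which gel filtration cannot resolve, but they come from separate cultures and never need separating from each other.

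Could something from E. coli distort the assay? A trace of host polymerase would extend primers and might pass for basal activity or stimulation. If it came with the clamp, the clamp-only reaction would show it, and if it followed the polymerase through purification, the catalytically dead preparation should show it. The archaeal clamp is made separately, so no polymerase will arrive already bound to its partner.

I also need the clamp to reach the DNA, since rings normally require a loader. On an ordinary linear primer-template, however, an archaeal clamp can thread over a free end, and raising its concentration increases occupancy. The full-length titration will show directly whether stimulation occurs under your conditions, so a loading problem would not be mistaken for the effect of a deletion.

Finally, shortening the tail might change intrinsic activity, or the preparations might contain different fractions of active enzyme. Either would confuse a comparison of raw rates. Dividing by each construct's own basal rate largely cancels those differences, while the titration helps distinguish a weakened response from a lost one. Steps of four residues will locate the required region to a short segment, which is the resolution your question calls for.

Yes, go ahead as planned. I am confident that these proteins suit the automated system and that the design can show which part of the tail stimulation requires.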